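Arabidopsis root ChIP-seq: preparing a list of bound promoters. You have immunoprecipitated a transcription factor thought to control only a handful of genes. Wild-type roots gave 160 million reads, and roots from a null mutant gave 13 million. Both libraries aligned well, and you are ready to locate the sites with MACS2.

Thin the wild-type library first. MACS2's own scaling is not equivalent to subsampling, and at this imbalance using every read can cost about half the peaks. Before removing duplicates, run `samtools view -b -s 1.1`, repeating with 2.1 through 5.1. Call each subset against the mutant at q = 0.05.

To test completeness, call them again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. Peaks consistently passing an irreproducible discovery rate of 0.01 across subset pairs should match the default calls. Evidence is limited to one factor, so compare a full-library call too.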